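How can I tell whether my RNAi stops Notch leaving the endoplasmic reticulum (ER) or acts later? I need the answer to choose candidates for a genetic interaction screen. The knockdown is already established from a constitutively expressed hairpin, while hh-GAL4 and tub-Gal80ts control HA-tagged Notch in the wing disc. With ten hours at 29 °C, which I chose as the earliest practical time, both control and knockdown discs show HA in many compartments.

To locate the block, you need protein that starts in one place, and ten hours lets it spread. Try two hours. Rather than an empty disc, you can find well-separated posterior cells whose new Notch is still in perinuclear ER puncta.

Find them with high-magnification, full-depth stacks and verify with Calnexin. Return sibling larvae to 18 °C, then fix at one, two and four hours, adding Golgin84 staining. Persistent ER signal while controls reach Golgi and apical membrane points to ER exit factors. The timings are provisional, so confirm them in controls. Modest delays could escape detection.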